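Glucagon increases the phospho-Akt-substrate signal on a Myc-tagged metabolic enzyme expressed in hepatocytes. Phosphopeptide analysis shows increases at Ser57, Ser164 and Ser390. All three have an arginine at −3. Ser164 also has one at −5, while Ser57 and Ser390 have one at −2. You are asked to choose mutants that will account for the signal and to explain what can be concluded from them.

Build the triple mutant along with the singles and doubles, and expect S164A alone to leave an induced band.

**Question 1. Why is removing the only full consensus unlikely to be enough?**

The antibody's preference for a −5 arginine is not absolute. Ser57 and Ser390 are PKA-type sites that gain phosphate with glucagon, and either may be detected. With Ser164 gone, they can maintain the band, perhaps at lower intensity. Reading that band as proof that Ser164 is unphosphorylated would be a mistake. Support for this expectation is qualitative and comes from very little material, so the mutant panel must test it. Motif fit gives no estimate of the signal remaining.

**Question 2. How should the panel be run and scored?**

First inspect the peptide coverage, because an unobserved region could hold another basic site. Treat cells expressing wild type or each mutant with glucagon or vehicle, immunoprecipitate, and divide each phospho-signal by its Myc signal. Call the glucagon-minus-vehicle difference D. The retained fraction is D for the mutant divided by D for wild type.

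Find the combination that brings D to background, revisiting coverage gaps if even the triple responds. Assay that mutant's enzyme activity to check that it is still functional. Loss of induction implicates the mutated set. Putting each serine back separately shows which ones the antibody detects.

**Question 3. What remains before naming the sites and their kinase?**

Confirm each site on the hepatocytes' own enzyme with a site-specific phospho-antibody, validated by loss of signal on the corresponding mutant. Then compare a cAMP agonist with insulin, and test glucagon with PKA or Akt inhibitors. Blot established substrates of both kinases to verify the treatments. A response that follows cAMP, survives Akt inhibition and is blocked by PKA inhibition would point to PKA, even at Ser164.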